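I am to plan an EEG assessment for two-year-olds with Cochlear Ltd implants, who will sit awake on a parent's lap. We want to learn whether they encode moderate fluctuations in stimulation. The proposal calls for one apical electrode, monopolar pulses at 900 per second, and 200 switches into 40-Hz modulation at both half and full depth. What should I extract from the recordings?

My instinct is to measure the cortical response to the switch. But in adults with this device and stimulus, that change response is usually absent at half depth, while most show a steady-state response locked to the modulation. Should toddlers share that pattern, I would be labeling encoded fluctuations as missed.

So I will pilot both measures on the same trials in a few children. I need Hotelling's T² at 0.05 on the post-switch waveform, low-passed at 14 Hz, and on the complex 40-Hz Fourier coefficients during modulation.

The implant can produce a convincing 40-Hz signal by itself. I will sample at 262.144 kHz, interpolate from 100 µs before each pulse onset until 900 µs after, and take the far mastoid against Cz. Each child also needs 300 full-depth epochs of 1.024 seconds at each of 34, 37, 40 and 43 Hz. Unwrapped phase lag in degrees, regressed on frequency, gives latency in seconds as slope/360. Artifact sits near zero, whereas adult neural responses take 30–50 ms.

Our audiologist asks, "Can you promise this will work in children so young?"

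No, the evidence comes from adults. We will run the pilot, accept 40-Hz responses with a clearly neural delay, and use age-appropriate behavioral testing whenever neither measure gives an answer.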